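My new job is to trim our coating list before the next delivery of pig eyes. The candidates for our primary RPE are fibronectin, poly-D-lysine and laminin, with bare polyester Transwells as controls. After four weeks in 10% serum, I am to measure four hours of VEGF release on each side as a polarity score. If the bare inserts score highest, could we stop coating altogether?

That score alone won't justify it. In such cultures, bare inserts show basal VEGF bias more often, while laminin comes out about even and poly-D-lysine favors the apical side. Yet both coatings support correctly basolateral bestrophin-1 (BEST1).

I therefore need BEST1-stained sections, checking that basolateral signal per area exceeds apical signal per area, plus resistance readings and a look at morphology. Unless those argue otherwise, I will order laminin, seed in 10% serum and switch to 5% after three days, staining again to settle where BEST1 sits in that medium.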